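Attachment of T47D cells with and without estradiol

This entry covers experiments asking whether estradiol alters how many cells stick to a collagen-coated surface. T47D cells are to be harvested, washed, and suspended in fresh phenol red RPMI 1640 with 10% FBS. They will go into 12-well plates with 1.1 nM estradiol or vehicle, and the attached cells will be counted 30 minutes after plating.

Use a single addition of medium and treatment. In growth assays lasting several days, T47D cells release something into unchanged medium that raises baseline growth and blunts their response to estradiol, so those assays call for complete daily replacement. Here, washed cells spend half an hour in fresh medium, and the count measures attachment. There is no day-old medium to remove and no growth response to blunt.

1. Mix the suspension and divide it between two tubes, so both groups start at the same cell concentration.
2. Add estradiol to one tube and an equal amount of vehicle to the other, so the solvent is matched.
3. Plate equal volumes and incubate for 30 minutes, timing wells alike because attachment increases with time.
4. Rinse every well gently in the same way to remove loose cells.
5. Detach and count the remaining cells, and divide by the number plated to obtain the attached fraction.
6. Report the mean attached fraction with estradiol relative to that with vehicle.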